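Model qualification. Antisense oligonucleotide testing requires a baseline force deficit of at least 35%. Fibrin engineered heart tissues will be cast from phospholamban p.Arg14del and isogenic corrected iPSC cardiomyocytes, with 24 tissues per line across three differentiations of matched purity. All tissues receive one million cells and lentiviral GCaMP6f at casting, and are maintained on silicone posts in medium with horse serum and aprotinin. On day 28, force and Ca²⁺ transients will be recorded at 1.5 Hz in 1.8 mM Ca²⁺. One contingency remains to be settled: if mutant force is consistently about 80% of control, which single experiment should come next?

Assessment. A consistent 20% deficit would mean either that the mutation is mild in this background or that the protocol narrows the difference. Sampling error and cell composition are weak explanations, given 24 tissues per line, three differentiations, matched purity and an isogenic control. Further replication would mainly sharpen an estimate that still fails qualification. Immaturity could limit the contribution of phospholamban, but four weeks of loaded culture is a reasonable interval, and extending it offers no specific reason to expect the deficit to nearly double.

Recording conditions deserve more weight. Force in engineered tissue approaches a plateau near 1.8 mM Ca²⁺, so a difference in calcium responsiveness could be compressed. Lower calcium or faster pacing might widen it. However, the planned conditions are conventional, and a substantial loss of contractile capacity should remain visible at the plateau. An acute challenge would also leave untouched anything that had suppressed the disease during culture.

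The calcium sensor could do exactly that. GCaMP6f contains calmodulin and binds cytosolic Ca²⁺, so transduced cells carry an additional buffer for almost all 28 days. The mutation affects a regulator of calcium reuptake, and abnormal calcium cycling plausibly drives the cumulative cellular injury that weakens contraction. Buffering could therefore protect mutant tissues while leaving corrected tissues unchanged or slightly weaker. Equal transduction does not cancel an effect that depends on genotype, and because every tissue receives the sensor, the present design cannot reveal one.

The next experiment will therefore cast both lines with either GCaMP6f or a matched GFP-only lentivirus, splitting each differentiation between the two vectors. Force will be measured by post deflection on day 28 at unchanged pacing and calcium. Partial rescue by the sensor is a credible risk, though unproven, and is judged the most likely correctable cause. If the deficit reaches 35% with GFP while remaining near 20% with GCaMP6f, antisense testing will proceed in tissues without the sensor.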